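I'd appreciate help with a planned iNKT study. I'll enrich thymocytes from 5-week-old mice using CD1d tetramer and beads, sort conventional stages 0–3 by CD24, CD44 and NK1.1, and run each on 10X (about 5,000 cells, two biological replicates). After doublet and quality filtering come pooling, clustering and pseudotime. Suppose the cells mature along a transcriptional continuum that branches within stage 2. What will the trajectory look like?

Pseudotime methods were developed for asynchronously differentiating populations, such as cultured myoblasts and blood progenitors. They rely on intermediate states being sampled, on neighbouring states having similar transcriptomes, and on technical differences being smaller than biological ones. A five-week thymus supplies the asynchronous population, since iNKT cells at all stages coexist.

Presorting could break the continuity if transitional cells fell between gates. However, the conventional CD24, CD44 and NK1.1 gates are essentially adjacent divisions of the tetramer-positive population, so cells on either side of each boundary are retained. An entire transition would have to be discarded to create a false gap. The proposed branch also lies inside stage 2, where thousands of cells should sample it well. Sorting actually helps by enriching early states that stage 3 would otherwise swamp, although stage 0 will require pooled thymi and may yield fewer cells.

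Separate 10X runs could introduce offsets that align with stage. With parallel processing, these should be small beside the changes in Egr2, PLZF, T-bet and RORγt programmes. Agreement between replicates and overlap between adjacent stages would support that reading.

The expected result is a connected, branching trajectory, rooted in CD24-high, Egr2-high stage 0 cells, passing through stage 1 and forking within stage 2. The likely arms are NKT2 and NKT17, remaining largely in stage 2, and NKT1, extending into stage 3. Sort labels should form ordered, overlapping regions. Cell density along the path will reflect the sorting quotas, so it should not be read as natural abundance or time spent in each state.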